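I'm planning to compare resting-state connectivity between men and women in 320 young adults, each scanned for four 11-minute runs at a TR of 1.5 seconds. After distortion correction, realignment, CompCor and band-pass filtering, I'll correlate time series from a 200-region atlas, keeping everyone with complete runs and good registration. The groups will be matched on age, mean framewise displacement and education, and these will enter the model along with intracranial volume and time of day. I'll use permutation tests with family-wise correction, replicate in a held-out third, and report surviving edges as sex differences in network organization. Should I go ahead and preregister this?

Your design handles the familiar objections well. Even so, it is worth asking what each covariate leaves out of the thing it stands for. Mean displacement reduces 44 minutes of movement to one number. Someone who lies still between occasional lurches can match someone who fidgets constantly, although their scans may carry quite different artifacts. Should the sexes differ in style of movement, permutation testing and replication could both endorse a motion effect. That is only a possibility, of unknown size and direction, but examining it needs no new scans.

I would amend the plan before registering it. Describe every person's displacement traces by their level, variability, spikiness, frequency content and autocorrelation, averaged across runs, and test these features for sex differences. Reduce the standardized features to principal components and put the leading scores in your group model, including enough that the features no longer predict the residual edges. Show these results beside those adjusted for the mean alone, since fuller adjustment can also remove real differences. Edges that persist and replicate have then withstood the motion you measured.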